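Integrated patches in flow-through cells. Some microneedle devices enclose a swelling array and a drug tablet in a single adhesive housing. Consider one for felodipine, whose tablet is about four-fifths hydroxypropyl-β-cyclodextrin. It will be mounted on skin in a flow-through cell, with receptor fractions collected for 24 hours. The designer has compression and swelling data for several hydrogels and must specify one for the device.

Most designers would first pick a strong gel that swells greatly, such as carbonate-containing Gantrez/PEG. Yet under a cyclodextrin-rich tablet, that gel can lose its tips in skin, and a housing does not prevent the exposure. Gel and reservoir must therefore be qualified together. Begin with citric-acid-crosslinked PVA/PVP, run the assembled device for the whole day, and include glucose-filled devices to expose damage unrelated to cyclodextrin. Count missing tips under magnification and search the unwiped skin for them. Because the supporting evidence is sparse, verify intact removal for every pairing before comparing flux.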